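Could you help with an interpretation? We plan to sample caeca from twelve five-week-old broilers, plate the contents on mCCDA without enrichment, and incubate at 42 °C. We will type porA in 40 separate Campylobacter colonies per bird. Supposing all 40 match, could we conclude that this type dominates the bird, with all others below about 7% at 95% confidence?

Your calculation covers the growth that can be lifted as separate colonies, but your claim covers everything in the gut. When eligibility for measurement depends on a trait that varies within a population, the result leans toward the eligible members. Anatomists meet this when dissection trims away a retina's sparsely populated edge: cell density reads high however perfectly they count the rest.

Your trimmed edge is the merged and spreading growth. Types probably differ in growth or in forming discrete colonies, although the mechanism is unproven. A readily picked type then looks commoner than it is, and a mixed infection looks pure.

So forty matches would establish neither dominance nor a 7% ceiling, even among culturable cells. Picks often miss a co-dominant type on the same plate, and can all belong to a type supplying only about a fifth of direct reads. You could report only that one type was detected among 40 colonies, with abundant others not excluded.

To say more, freeze part of each mixed sample and, after picking, harvest the entire plate. Sequence porA amplicons deeply from both, using the frozen portion to estimate abundance and the sweep to show what grew.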